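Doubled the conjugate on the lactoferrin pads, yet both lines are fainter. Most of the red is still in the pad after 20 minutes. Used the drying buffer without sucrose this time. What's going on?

Leaving out the sucrose is almost certainly the cause. It dries into a soluble glass that keeps the gold particles apart, protects the antibody and dissolves when the sample arrives. Without it, the conjugate clumps and sticks to the fibres, so less reaches either line. Doubling the load probably made that worse.

Go back to your original conjugate amount and restore the sucrose. If you need a starting recipe, use 5 to 10% sucrose, 0.5 to 1% BSA and 0.1% Tween 20 in a low-salt buffer. Dry for about two hours at 37°C and store sealed with desiccant. I wouldn't try to rescue the current pads.

To confirm it, make a few pads at the original and doubled loads, each with and without sucrose, and run the same lactoferrin standard. Good pads should be nearly white within five to ten minutes. Run one strip with the same conjugate added wet as well. If that gives good lines, the trouble is in the drying or release. If it looks purple or lodges at the start of the membrane, it has already aggregated and needs remaking.

If the sucrose pads still hold colour, pretreat them with BSA and Tween 20, and check that they overlap the membrane by about 2 mm. Once release is clean, raise the conjugate in small steps, running a blank each time.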